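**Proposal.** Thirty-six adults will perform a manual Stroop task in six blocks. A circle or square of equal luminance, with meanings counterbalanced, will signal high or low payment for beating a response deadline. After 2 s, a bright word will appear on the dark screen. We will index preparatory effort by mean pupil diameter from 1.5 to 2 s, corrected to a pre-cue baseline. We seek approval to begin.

**Review.** Cue brightness is the usual objection, but your shapes are matched and counterbalanced. My concern is that a last-minute process is being judged by the level of a delayed response. Levels need time to separate, even once their rates of change differ. Here effort probably rises only as the word approaches, so diameter may barely distinguish the payments, and you could wrongly report that reward has no effect on preparation.

Before starting, specify pupil slope as the main index and demote diameter to second place. Fit a line to each participant's condition averages, beginning about 700 ms before the word. Treat that figure as a first guess, and settle it from the all-condition average before looking at payment. The fit would normally extend to 300 ms after onset, but your bright word can trigger a light reflex, so stop near 200 ms.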